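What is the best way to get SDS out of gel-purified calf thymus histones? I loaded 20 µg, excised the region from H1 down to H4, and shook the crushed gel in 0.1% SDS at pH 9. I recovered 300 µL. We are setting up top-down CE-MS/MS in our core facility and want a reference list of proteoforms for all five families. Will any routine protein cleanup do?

No, the choice matters, and you want trichloroacetic acid (TCA). If you crash that basic eluate with acetone, your reference list may lack H1 entirely and include false proteoforms at +98 Da intervals. Those likely come from acetone condensation products formed at high pH. An ice bath or a faster protocol is no guarantee against either problem.

For your 300 µL, mix in 100 µL of 100% (w/v) TCA a drop at a time, for a final 25%. Ice it for 30 minutes, then collect the protein at 10,000 × g for 10 minutes. Rinse twice with 500 µL of ice-cold acetone, respinning at 16,000 × g for 5 minutes. Keep every spin at 4 °C. These rinses should carry less risk because the pellet is acidified.

Allow 20 minutes of air-drying, add 100 µL of LC-MS water to dissolve it, and dry it down under vacuum. Finish in 50 mM ammonium acetate, pH 9.

This has not been tested widely, so compare with your original stock for H1 retention, H4 loss and new satellites. Losing up to roughly half overall is unsurprising.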